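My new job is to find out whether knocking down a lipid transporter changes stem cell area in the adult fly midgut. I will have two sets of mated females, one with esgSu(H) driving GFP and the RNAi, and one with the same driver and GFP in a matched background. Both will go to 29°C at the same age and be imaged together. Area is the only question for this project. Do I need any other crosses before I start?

Each area will come from an outline drawn around a GFP-labelled cell, and will reflect everything that cell expresses. A difference between groups can be assigned to the knockdown when the knockdown is what separates them.

That gets harder when someone adds DIAP1 to ask whether a phenotype survives a block on apoptosis. DIAP1 alone makes these stem cells larger, so cells with both RNAi and DIAP1 can exceed ordinary controls without the RNAi being responsible. In that experiment I would have to judge size against flies expressing only DIAP1.

Looking at my genotypes, though, neither carries a death inhibitor. There is no inhibitor line to move the baseline, and I am making no claim about apoptosis. A DIAP1-only cross would control for something absent from my experiment.

So the matched driver control is the right reference. I'll outline cells by the same rules in the same gut region, compare areas between the two genotypes with guts as replicates, and go ahead with the two crosses as planned.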